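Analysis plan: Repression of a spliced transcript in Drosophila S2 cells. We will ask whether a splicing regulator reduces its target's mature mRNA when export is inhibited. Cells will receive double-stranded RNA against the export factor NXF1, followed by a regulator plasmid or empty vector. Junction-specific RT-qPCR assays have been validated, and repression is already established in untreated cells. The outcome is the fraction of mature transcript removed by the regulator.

**Primary comparison.** Repression will be estimated in cells depleted of both NXF1 and Rrp6. With NXF1 knockdown alone, the nuclear exosome may destroy retained mRNA in the empty-vector sample, concealing any additional loss caused by the regulator. Single knockdowns and an irrelevant double-stranded RNA will serve as controls.

**Timing.** An empty-vector time course will fix the harvest. We will select the earliest point with nuclear retention confirmed by in situ hybridisation, earlier cytoplasmic mRNA largely cleared, and enough spliced RNA to quantify a severalfold decrease.

**Estimate.** Both RNA forms will be normalised separately to a stable reference. We will report 1 − S(regulator)/S(empty vector), where S is spliced RNA under the same knockdown and timing, beside the value without export inhibition.

**Validity.** This design is borrowed from yeast mex67-5 rrp6Δ, where support is limited and laboratories report mixed outcomes. We will therefore verify that Rrp6 depletion raises the blocked control and that the regulator reduces it. If the control stays near the detection limit, another nuclease may dominate, and a null result will be declared uninformative.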